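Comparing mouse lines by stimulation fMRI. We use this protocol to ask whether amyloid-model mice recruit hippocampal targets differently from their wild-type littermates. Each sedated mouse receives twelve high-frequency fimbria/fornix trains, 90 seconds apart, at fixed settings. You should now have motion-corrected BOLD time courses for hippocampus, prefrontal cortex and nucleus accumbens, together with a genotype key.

Inspect each first hippocampal response before making any genotype average. In rats, about half of sessions show a long elevation, probably from afterdischarges, followed by larger late hippocampal responses. Neither deleting the first train nor resetting baselines removes that difference. This knowledge comes from small groups under medetomidine, so establish whether your mice behave similarly.

1. Divide each hippocampal trace by its initial baseline. Avoid filters that flatten long elevations, because these are what you need to see.
2. Keep the genotype key closed and plot first-response recovery times. If two clusters appear, cut between them and label sessions brief or prolonged. If there is one pattern, analyze without classes. Judge repeat scans afresh, as an animal's state may change.
3. Assign the same label to the other regions, since they may be affected without showing a long elevation.
4. Open the key and tabulate states by genotype. A different tendency toward afterdischarges would be a result in itself and could bias within-state comparisons. Small cohorts cannot rule this out, so always include an all-mouse comparison.
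5. Convert responses to 100 × (signal / baseline − 1), taking the 12 seconds before each train as baseline, to allow for shifting signal levels.
6. Plot amplitude against train number and average the plateau within each mouse. The usual window of trains five to ten assumes one-minute spacing, so find your own. Analyze train one separately.
7. Fit amplitude ~ genotype × state with one value per mouse and region, and compare genotypes within states. Pooling shifts the difference by (p1 − p2) × D, where p1 and p2 are the prolonged fractions and D is the gap between states, estimated from wild types. If only the prolonged class is large enough, limit the analysis and claims to it.
8. Test time to peak as well, because timing can shift while amplitude holds steady.
9. Verify that sorting reduces the spread after train one and that conclusions survive removing uncertain sessions. Seek field recordings, because BOLD indicates afterdischarges only indirectly.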